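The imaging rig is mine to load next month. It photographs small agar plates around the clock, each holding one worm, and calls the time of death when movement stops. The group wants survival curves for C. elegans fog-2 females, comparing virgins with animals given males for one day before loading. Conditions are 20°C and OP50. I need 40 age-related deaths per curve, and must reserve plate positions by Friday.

Most of these females may never reach a death from aging, whoever or whatever is watching. Upwards of half the virgins can extrude their intestine through the vulva, while wall losses are tiny. Brief mating largely prevents that rupture but costs about half through internal hatching. A handful of spare positions therefore won't do. Assuming 40–45% remain, I'll reserve 40 / 0.40 = 100 per curve. Not every lab sees such rates, so I'll run a lifelong pilot and inspect the final images, since stillness alone cannot tell me the cause.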